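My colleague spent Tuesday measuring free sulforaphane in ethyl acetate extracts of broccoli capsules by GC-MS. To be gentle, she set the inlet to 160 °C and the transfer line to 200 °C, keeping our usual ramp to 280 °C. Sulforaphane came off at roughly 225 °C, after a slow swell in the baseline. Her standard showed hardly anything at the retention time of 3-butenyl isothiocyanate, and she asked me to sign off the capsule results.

The swell ahead of the peak is what needs attention. When sulforaphane decomposes while traveling through the column, 3-butenyl isothiocyanate forms at every point along the way and arrives spread out. Only product made in the inlet arrives at the retention time she checked. If the swell in her standard has that compound's spectrum, including m/z 113, she is losing analyte in the column.

I asked her to repeat the standards and capsules with the oven parked at 150 °C until sulforaphane has fully emerged, and only then to go to 280 °C. Neither of her precautions shortens those minutes of column heat. The inlet can go back to 225 °C, where a 20:1 split should keep the loss below 1%, and the transfer line can return to 280 °C.

Once the swell is gone, she should divide the product's area by the summed product and sulforaphane areas, aiming for under 0.01 in the standard. The size of column losses is not well established, so running both programs with an internal standard will show how much hers mattered.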